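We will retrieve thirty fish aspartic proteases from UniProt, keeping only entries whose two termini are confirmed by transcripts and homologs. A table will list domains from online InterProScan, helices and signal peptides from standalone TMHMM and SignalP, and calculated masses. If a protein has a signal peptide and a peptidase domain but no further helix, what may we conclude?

Truncation could remove an anchor, but your confirmed termini exclude that.

Negative results for database sequences can also mislead when a server substitutes an incomplete stored answer for a calculation. That is probably why online InterProScan, around 2013, could lose helices from UniProt sequences until one residue was changed, an omission blamed on licensing. It can only make a protein look soluble if the helix calls come through that service. Yours come from a standalone predictor, which computes on every sequence, so the ordinary reading holds.

1. Run the unchanged sequences as drafted.
2. Treat an N-terminal helix overlapping the SignalP call as the likely signal peptide.
3. Report proteins with no other helix as "predicted soluble".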